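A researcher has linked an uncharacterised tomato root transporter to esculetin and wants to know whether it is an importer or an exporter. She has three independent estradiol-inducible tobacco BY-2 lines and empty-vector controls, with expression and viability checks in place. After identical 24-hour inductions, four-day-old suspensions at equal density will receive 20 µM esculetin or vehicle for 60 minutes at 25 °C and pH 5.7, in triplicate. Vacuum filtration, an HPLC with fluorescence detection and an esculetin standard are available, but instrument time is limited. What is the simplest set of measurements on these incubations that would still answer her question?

An importer should raise the amount of esculetin that cells accumulate relative to empty vector, and an exporter should lower it. The latter requires some background entry, which is plausible because esculetin is small and mostly uncharged at pH 5.7. A single 60-minute comparison can therefore reveal either direction without a time course. Estradiol effects and differences in biomass are also unlikely to mislead, given identical inductions and equal densities.

The tempting measurement is simply the esculetin peak in filtered cells. BY-2 cells, however, are tobacco cells with active coumarin metabolism. Their glucosyltransferases readily convert hydroxycoumarins to glucosides for storage in the vacuole, and an hour may be enough to convert much of what enters. Those products elute separately from the standard. Free esculetin could thus be a small remnant that barely differs between lines, even when uptake differs considerably. Hydrolysing the extract returns the glucosides to the one peak she can quantify, without adding injections.

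Measuring only loss from the medium would avoid that step, but wall peroxidases can oxidise this catechol without its ever entering a cell, so disappearance is weaker evidence of transport. Tobacco also makes fluorescent scopoletin and scopolin of its own. That matters less, since chromatography separates scopoletin from esculetin and the vehicle samples reveal any native background. Some supplied esculetin may be methylated too, but similar conversion across lines should shrink the signal without reversing it.

She should therefore filter, briefly rinse with cold medium, weigh and extract the cells in methanol, then remove the solvent, treat with β-glucosidase and measure total esculetin per gram. That takes three injections per line plus one of pooled vehicle samples. The one precaution is to digest a portion of one fed extract for longer, confirming that release has reached a plateau. Consistently higher totals than empty vector in all three lines indicate import, and lower totals indicate export. Such agreement would be reasonably convincing, whereas no difference would leave the direction unresolved.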